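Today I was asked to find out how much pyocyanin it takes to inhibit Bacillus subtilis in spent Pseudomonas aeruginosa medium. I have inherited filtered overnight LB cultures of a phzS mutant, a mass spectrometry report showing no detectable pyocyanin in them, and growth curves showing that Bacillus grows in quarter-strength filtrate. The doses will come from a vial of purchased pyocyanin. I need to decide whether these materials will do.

This mutant would worry me as a source of the intermediate 5-methylphenazine-1-carboxylic acid, which may fail to accumulate. Labs disagree on that, so it needs checking by LC-MS. For that job I would grow E. coli carrying phzA-G, phzM and late-frameshifted phzS at 30 °C under selection, then add 5 mM dithiothreitol to its filtrate.

But my compound comes from a vial. The mutant only supplies a pyocyanin-free background, and that is already confirmed. I will spike twofold pyocyanin dilutions into quarter-strength filtrate and compare aerated growth with solvent-only controls.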